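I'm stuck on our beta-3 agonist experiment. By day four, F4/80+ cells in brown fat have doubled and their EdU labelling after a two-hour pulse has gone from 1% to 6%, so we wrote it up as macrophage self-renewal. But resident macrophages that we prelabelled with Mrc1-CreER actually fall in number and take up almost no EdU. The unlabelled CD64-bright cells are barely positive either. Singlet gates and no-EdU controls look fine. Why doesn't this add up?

The dividing cells probably aren't mature macrophages. Both macrophage populations are nearly EdU-negative, so the signal must lie in the unlabelled, CD64-low remainder of your F4/80 gate. Backgate those EdU+ events, then restain to separate these possibilities:

1. Monocyte-derived dendritic cells are my best bet. They carry F4/80 and expand in cold-exposed brown fat, probably dividing locally, though your agonist may act differently. Exclude CD64+ MerTK+ macrophages, then look for EdU in CD11c+ MHCII+ CD11b+ CD209a+ cells.
2. Recruited monocytes dividing before they mature would be CD45+, CCR2+ and often Ly6C+. Use an EdU chase to see whether they become CD64-bright. Ms4a3-Cre tracing or CCR2 blockade tests origin only, since monocytes produce both cell types.
3. Dividing endothelial or stromal cells can look F4/80+ through autofluorescence or attached macrophage fragments, which pass singlet gates. Check CD31, PDGFRα and an F4/80 FMO, then look for PU.1+ EdU+ nuclei in sections.

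Add Siglec-F, since eosinophils could inflate the count, and intravenous CD45 to exclude blood cells. Drop the self-renewal claim, and report both counts and EdU as "F4/80+ cells" for now.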